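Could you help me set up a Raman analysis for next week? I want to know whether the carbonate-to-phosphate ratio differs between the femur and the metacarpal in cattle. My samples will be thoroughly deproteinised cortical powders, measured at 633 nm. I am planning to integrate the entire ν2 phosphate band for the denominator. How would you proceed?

I would proceed as you suggest. Whole-band integration misleads when bone still contains its organic matrix, whose shoulder near 393 cm⁻¹ gets counted as phosphate. Thorough deproteinisation removes that matrix, so your powders need no allowance for it.

Record several spots per powder, draw a baseline between clear points flanking ν2, and take the complete area. If you prefer curve fitting, four phosphate Gaussians are sufficient. Divide the carbonate area by the result, using the same limits throughout, and compare the two bones within each animal.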